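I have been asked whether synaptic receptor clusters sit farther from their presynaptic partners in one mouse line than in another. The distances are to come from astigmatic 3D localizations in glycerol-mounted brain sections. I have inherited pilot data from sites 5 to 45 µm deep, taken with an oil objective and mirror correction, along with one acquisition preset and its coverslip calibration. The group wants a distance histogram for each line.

Before measuring anything, I need z to mean the same thing at every site. The mirror leaves higher-order spherical aberration, which grows with depth and rounds the spots. With one preset, deep pairs separated along z will seem too close. If one line was sampled deeper, I could report a difference that is purely optical.

Could I just recalibrate each depth? That would address the bias, but a shallower curve still turns width noise into larger height errors. I need new acquisitions with more astigmatism at the deeper sites.

I will simulate our point spread function every 5 µm, including the index mismatch, then refocus and remove only the modes we correct. I will scan the astigmatism amplitude, run our fitter and select the value that recreates the coverslip curve of width difference against z. At the microscope, I will measure depth, correct, and add that value.

This does not guarantee absolute distances, so I will check known stage steps at shallow and deep sites, allowing for focal shift, before comparing the lines.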